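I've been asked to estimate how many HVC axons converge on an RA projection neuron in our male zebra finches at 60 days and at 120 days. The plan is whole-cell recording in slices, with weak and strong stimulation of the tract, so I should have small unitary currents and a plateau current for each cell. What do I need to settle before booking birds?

My count will be each plateau divided by the mean single-fiber current for that age, so any fibers I miss lower it. I'd normally cut straight parasagittal, but that may give smaller plateaus than a 26° tilt. There's no figure for the difference, so I need a pilot.

I'll use a few 60-day males only, since plateaus change with age. One hemisphere gets cut straight, and its partner goes dorsal side down on a 26° ramp, both at 300 µm. I'll swap side and cutting order with each bird.

I must hunt for the best electrode pair equally hard in both, about 1 mm dorsal to RA. Given the scatter between cells, I want several from every slice. Single-fiber size comes from consistent successes at 25–75% failures, and a plateau counts only if more than tripling the stimulus adds nothing.

If the ramp brings no gain, I'll check the tilt direction before choosing. If it reliably raises plateaus while single-fiber currents stay similar, it's recruiting more axons, and both age groups go on the ramp.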